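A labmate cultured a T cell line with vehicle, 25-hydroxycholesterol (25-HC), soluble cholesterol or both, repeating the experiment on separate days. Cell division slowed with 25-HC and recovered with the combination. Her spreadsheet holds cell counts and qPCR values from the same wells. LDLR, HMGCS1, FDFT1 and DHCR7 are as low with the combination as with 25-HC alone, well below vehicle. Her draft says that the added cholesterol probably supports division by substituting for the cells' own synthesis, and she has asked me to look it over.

Results like hers come about because 25-HC holds back SREBP-2, lowering expression of the genes for making and importing cholesterol, while a soluble supplement delivers the product directly. Trouble arises when the supplement also turns those genes back on, as it can in activated primary T cells. Recovery could then reflect fresh supply, renewed synthesis or neutralised 25-HC. Her transcripts remain repressed in the very wells where division recovered, so that concern does not apply, and I reviewed the work as a standard add-back.

First, express the qPCR data in the usual way. Subtract the reference Ct from each target Ct, calculate 2^(−ΔCt), and divide by the vehicle value from the same day. This keeps differences between cultures out of the treatment comparison.

Second, convert the counts into doublings by taking log2 of the final count over the seeded count. Average technical replicates, so that each independent experiment contributes one value per condition.

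Third, estimate the rescue by comparing the combination with 25-HC alone within each day. Set that beside the difference between cholesterol alone and vehicle, which shows whether the supplement simply boosts growth in any culture. Give confidence intervals for both differences.

Fourth, plot division and expression next to each other for all four conditions. Readers will then see that growth returned while repression continued.

Fifth, keep the conclusion. Cholesterol probably bypasses the block in this line, with this preparation and over this culture period. Her sentence says that much and claims neither a measured fall in cellular cholesterol nor a synthesis rate, which would call for a cholesterol assay and isotope tracing respectively.

I told her that the interpretation stands and that she needs no further experiment to support it.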